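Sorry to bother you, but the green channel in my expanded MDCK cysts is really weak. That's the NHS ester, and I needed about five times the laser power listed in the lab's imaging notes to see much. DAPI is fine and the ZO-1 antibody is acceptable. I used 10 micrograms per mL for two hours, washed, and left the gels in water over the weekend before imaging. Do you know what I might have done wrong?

You may have done nothing wrong, as 10 µg/mL for two hours is a normal starting point. My best bet is that the dye had partly hydrolysed before you used it. NHS esters go off when their DMSO stock absorbs moisture, or while they sit diluted in buffer, and they still look just as colourful. Use a fresh aliquot, warm it before opening, and dilute it immediately before staining.

The next thing to check is the staining buffer. Tris, glycine and BSA or serum all compete for the dye, so adding it to an antibody mix can weaken the labelling. Stain separately in plain PBS, or in 100 mM bicarbonate at pH 8.3 for a stronger reaction.

The weekend is a less likely cause, because the label is covalently attached and should not wash out. It matters if the gels sat in the light, or if your dye is fluorescein, which dims in slightly acidic purified water. Alexa Fluor 488 and ATTO 488 do not have that pH problem.

To tell these apart, first put an offcut in PBS for 30 minutes and compare it with the DAPI. Shrinking brightens both channels, but a much larger gain in green points to pH. Then restain two more pieces in bicarbonate, one with your original stock and one with fresh dye, at 20 µg/mL for two to three hours, rocking in the dark. Wash, re-expand and image them at the same settings. If only the fresh dye works, discard the stock. If both work, the original staining conditions were probably responsible, and you can restain the rest.

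If neither helps, image a colleague's good gel and check that the notes refer to your dye and objective. Cysts can also sit deep in the gel, so choose those nearest the coverslip and use a water objective. For future weekends, keep gels in PBS in the fridge, wrapped in foil, and expand them on the day.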